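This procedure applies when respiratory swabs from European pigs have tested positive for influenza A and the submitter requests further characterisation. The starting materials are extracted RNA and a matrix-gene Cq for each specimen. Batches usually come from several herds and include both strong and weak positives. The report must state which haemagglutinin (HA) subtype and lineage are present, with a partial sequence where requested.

1. Decide whether sequence is needed. For labels alone, use lineage-specific multiplex RT-qPCR, which handles weak specimens better, and sequence its dropouts.
2. For sequencing, pool lineage-matched primers. Avian-validated universal pairs may fail on most swine swabs, however strong, probably through mismatch.
3. Design one pair each for avian-like H1, human-like H1, pandemic H1 and H3 from separate, current regional alignments, since viruses vary by place and year. Span 180–230 bases over the cleavage site, with little degeneracy and close 3′ matches for efficient priming.
4. Combine them at 0.2 µM per primer in one-step RT-PCR, because the lineage is unknown beforehand.
5. Subject to kit requirements, program 48°C (30 minutes), 94°C (2 minutes), 45 cycles of 94°C (30 seconds), 55°C (30 seconds) and 68°C (40 seconds), and finally 68°C (2 minutes).
6. Sequence gel-purified products and assign lineage against references.
7. Expect most specimens below Cq 30 to work, and few above. Support for this forecast is thin, so verify it locally on every lineage.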